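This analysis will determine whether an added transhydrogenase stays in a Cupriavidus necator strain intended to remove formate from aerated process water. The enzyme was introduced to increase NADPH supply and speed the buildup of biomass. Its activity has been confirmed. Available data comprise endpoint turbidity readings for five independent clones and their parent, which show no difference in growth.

Compare both strains with and without an antioxidant before rejecting the gene. Added NADPH supply may compound oxidative stress from formate, leaving untreated growth unchanged despite a real benefit.

Cultures will receive 10 mg/L butylated hydroxytoluene or solvent only. We will fit log final biomass against strain, treatment and their interaction. A concealed benefit requires a positive interaction, with its confidence interval excluding zero, and higher biomass in treated clones than in the treated parent.

Because support comes from yeast and findings elsewhere are inconsistent, we will verify that reactive oxygen species rise with the gene and fall with treatment.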